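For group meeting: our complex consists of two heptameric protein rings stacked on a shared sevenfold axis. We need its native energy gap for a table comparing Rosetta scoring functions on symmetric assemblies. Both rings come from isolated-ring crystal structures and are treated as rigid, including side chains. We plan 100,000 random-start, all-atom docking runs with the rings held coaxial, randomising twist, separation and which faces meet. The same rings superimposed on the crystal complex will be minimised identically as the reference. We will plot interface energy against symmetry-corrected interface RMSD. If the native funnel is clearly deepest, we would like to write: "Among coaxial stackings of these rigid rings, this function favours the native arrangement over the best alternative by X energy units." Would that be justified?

Your gap is the difference between two minima, so it could mislead if the search missed a deep alternative or if the reference had an advantage the docked models lacked.

Coverage is the first thing to estimate. Coaxial rigid rings have only twist and separation, with at most four face pairings, and sevenfold symmetry reduces the unique twist to about 51 degrees. That leaves roughly 25,000 starts per pairing, or nearly 500 per degree. At an illustrative radius of 50 Å, a degree moves an atom less than 1 Å. Even narrow all-atom wells should therefore be visited repeatedly as separation is optimised.

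The reference could be unfairly favoured if its side chains or backbone carried an imprint of the bound partner. However, you use the same isolated-ring structures throughout and minimise them identically, so the crystal complex supplies only the placement. Frozen side chains might clash there and weaken the native score, but that is part of the rigid-ring problem your sentence describes. Each ring's internal energy is also constant, so it cannot create a gap.

Could the best alternative be the native in disguise? A rotation by one subunit would look distant under ordinary RMSD, but your symmetry correction returns it to the native funnel. The competitor is then the lowest minimum outside that funnel, which your plot will show.

Tilted, off-axis or repacked arrangements might score better, but you make no claim about them. Nor do you claim a binding free energy, since X is explicitly in that function's own units.

So yes, if the native funnel is clearly deepest, the sentence is justified as written. Go ahead with the runs as planned.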